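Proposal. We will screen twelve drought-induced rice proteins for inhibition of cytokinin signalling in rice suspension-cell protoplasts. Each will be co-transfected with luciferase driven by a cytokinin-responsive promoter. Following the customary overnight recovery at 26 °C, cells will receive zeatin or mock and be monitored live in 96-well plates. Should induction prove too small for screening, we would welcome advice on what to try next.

Review. The recovery period is also a period of unstimulated reporter production. Wherever output collects ahead of a stimulus, the response must be detected against that reserve. And if one component of the pathway is scarce, a stronger stimulus may add little.

Poor induction could therefore tempt you to raise the zeatin dose or abandon these cells as insensitive, when they may be signalling normally. Meanwhile, true inhibitors among the twelve would go unnoticed. I can only suspect this for rice. It rests on the ARR5 reporter in one Arabidopsis suspension culture, where an overnight wait hides most induction, probably because luciferase accumulates, and where B-type response regulators appear limiting.

Two changes are needed in that system, and I would try both first. Start readings about six hours after transfection, and co-express a B-type regulator, since the early start alone still leaves a weak response. Use ARR2 or a rice counterpart at 0.5–2 µg, with 3 µg reporter per 200,000 cells and a no-regulator control.

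Compare six-hour, eight-hour and overnight starts, adding 1 µM trans-zeatin or mock after an hour of baseline and integrating the next ten hours. If rice behaves similarly, the early starts should show lower basal light, and the regulator should widen the gap between zeatin and mock. Screen where that gap is largest relative to replicate variation.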